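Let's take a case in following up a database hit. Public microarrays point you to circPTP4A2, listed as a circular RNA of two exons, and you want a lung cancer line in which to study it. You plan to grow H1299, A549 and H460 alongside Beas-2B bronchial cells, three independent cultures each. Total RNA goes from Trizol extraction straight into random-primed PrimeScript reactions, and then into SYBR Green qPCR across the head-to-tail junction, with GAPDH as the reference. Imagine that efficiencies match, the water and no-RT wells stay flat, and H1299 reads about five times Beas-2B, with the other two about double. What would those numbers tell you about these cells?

I'll start with what the primers detect: cDNA in which the end of the downstream exon joins the start of the upstream one. Ordinary PTP4A2 mRNA lacks that arrangement, and random priming copies circles well. The flat water and no-RT wells argue against contamination and genomic DNA.

My first question is whether something linear could supply the junction, since there is no RNase R step. Template switching during reverse transcription can, as can trans-splicing or transcription of duplicated exons. To overturn the ranking, though, these would have to contribute most of the H1299 signal. Switching at precisely the annotated splice sites is usually rare, and nothing here suggests a rearrangement. Given a single product at a comfortable Ct, back-splicing is much the likelier source, although this assay doesn't prove circularity. Reverse transcriptase can also travel repeatedly around a small circle, but that should inflate all four lines similarly and largely cancel.

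Then I wonder about GAPDH, which can differ between tumour and bronchial cells. A twofold difference is plausible and could matter for A549 and H460. Explaining away H1299 would require it to have a fifth as much GAPDH as Beas-2B. Glycolytic cancer cells tend to have more, which would understate the increase, and I can check this from the raw Ct values at equal RNA input.

So I would read the numbers as showing that the junction-bearing RNA, most likely circPTP4A2, is about five times as abundant relative to GAPDH in H1299 as in Beas-2B, and modestly raised in the other two. They don't distinguish more host gene transcription from more back-splicing or slower decay, or establish a role in cancer. I'd choose H1299, sequencing the amplicon and confirming RNase R resistance against linear PTP4A2 before starting functional work.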